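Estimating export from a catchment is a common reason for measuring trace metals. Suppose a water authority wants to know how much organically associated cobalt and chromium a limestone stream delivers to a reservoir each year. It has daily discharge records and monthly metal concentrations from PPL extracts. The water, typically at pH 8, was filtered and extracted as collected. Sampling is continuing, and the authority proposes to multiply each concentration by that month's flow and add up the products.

An export estimate inherits every loss in the extraction. At pH 8, organic matter is mostly ionised and escapes the sorbent with its metals. Protonating it at pH 2 improves retention about fourfold, outweighing the dissociation of complexes. The proposed budget could therefore capture only a quarter of the cobalt obtainable at pH 2, and tens of times less chromium.

Obtain new concentrations before summing. Filter the water, reserve some for total metals, and adjust the remainder to pH 2 with trace-metal-grade HCl. Load conditioned PPL with at most about 1 mmol carbon per gram, rinse with 0.01 M HCl, dry, and elute with methanol. Subtract procedural blanks, which matter especially for chromium, and calculate:

Annual export = Σ (extracted metal ÷ sample volume × monthly discharge volume).

The factors above are too thinly established to correct old records, so check the local difference with replicate extractions at both pH values. Label the budget as metal extractable by PPL at pH 2. It may represent only a tenth or less of the dissolved cobalt.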